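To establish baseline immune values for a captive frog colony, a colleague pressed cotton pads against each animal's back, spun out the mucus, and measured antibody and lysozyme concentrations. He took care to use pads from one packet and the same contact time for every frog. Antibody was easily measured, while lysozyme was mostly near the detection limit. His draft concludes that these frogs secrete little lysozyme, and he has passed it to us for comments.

An absorbent can retain one protein while letting another through, so liquid spun from a pad need not match the mucus on the skin. His careful consistency could simply have reproduced the same loss in every frog. Good antibody readings say nothing about lysozyme recovery.

Before keeping his conclusion, he should do the following:

1. Obtain mucus without an absorbent, using a gentle approved procedure, and include weak and strong samples.
2. Divide each into equal aliquots. Load these into centrifugal filters holding comparable amounts of cotton, gauze or medical wipe, plus one empty control filter.
3. Spin them together and assay both proteins, keeping matched aliquots on one plate.
4. Use standard curves to calculate recovery as 100 × absorbent concentration / control concentration.
5. Choose a material with high, consistent recovery for each protein, even if that means two materials and separate tubes.

Preferences from fish mucus may not transfer to frogs, so he needs his own check. If cotton recovers lysozyme well, the low readings stand. Otherwise, he should resample with a material that does.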